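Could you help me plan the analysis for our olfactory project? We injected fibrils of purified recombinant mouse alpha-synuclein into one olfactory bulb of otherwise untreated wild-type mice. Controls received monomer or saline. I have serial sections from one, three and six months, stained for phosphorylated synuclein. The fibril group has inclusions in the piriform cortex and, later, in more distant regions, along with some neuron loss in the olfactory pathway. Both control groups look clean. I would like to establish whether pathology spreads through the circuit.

Your design supports the usual mapping analysis. Neuron loss alongside downstream staining would worry me if you had expressed synuclein from an AAV. Degenerating terminals might then release vector, letting target cells make the protein, and even a high-dose reporter-only control would not exclude that. You injected purified protein, so there is no vector to release and no reason to add reporter co-injections or vector genome assays.

Here is how I would proceed.

1. Code the slides and define your regions from an atlas before scoring. Include direct partners of the bulb, regions further along the circuit, and nearby regions with little connection to it.
2. Confirm the needle placement in each mouse, applying the same exclusion rule to all groups.
3. Keep staining and imaging settings constant, and set the detection threshold using the saline sections.
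4. Count neurons with inclusions in evenly spaced sections from both hemispheres. Report 100 times the positive neurons divided by all neurons sampled, and score neurite pathology separately as a percentage of area.
5. Record neuron numbers too, since the death of affected cells can lower a late inclusion count.
6. Confirm aggregation on adjacent sections with thioflavin S or resistance to proteinase K.
7. Compare fibrils with monomer across regions and times. Treat the mouse as the replicate and correct for testing multiple regions.
8. Check whether the order in which regions become positive follows connectivity better than distance from the needle.

If inclusions appear progressively in connected regions while controls remain negative, report that seeded pathology spread through the olfactory network. Neurons projecting to the bulb can take up the injected fibrils directly, so later involvement of regions without such a projection is your strongest evidence of passage between cells.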